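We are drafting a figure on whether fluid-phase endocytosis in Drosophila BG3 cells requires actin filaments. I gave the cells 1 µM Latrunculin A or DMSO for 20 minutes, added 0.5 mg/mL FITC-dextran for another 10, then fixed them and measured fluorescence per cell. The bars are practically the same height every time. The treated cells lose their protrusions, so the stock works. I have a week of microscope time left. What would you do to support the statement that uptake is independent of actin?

Spend the week measuring entry and exit separately, because your bars establish only that net accumulation is unchanged. Some fly cells discharge over a third of their internalized fluid in 5 minutes. Latrunculin A can inhibit this discharge along with entry, so treated cells take in less, keep more, and catch up. An entry defect of half or more can vanish this way with a perfectly good stock.

First, and most importantly, cut the pulse to 1 minute. Use 1–2 mg/mL dextran and time each dish by itself. Fix a weak signal with better detection or more dextran, since extending the pulse brings the bias back.

Second, run pulses of 3, 5 and 10 minutes alongside it. Keep your total drug exposure of 30 minutes, so the 1-minute dishes get 29 minutes of pretreatment.

Third, follow efflux. Let untreated cells load for about 2 hours so that both groups start alike. Wash, transfer them to dextran-free medium with drug or DMSO, and fix dishes at 0, 1, 2, 3, 5 and 10 minutes. Express each as a fraction of the starting signal.

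Fourth, take the initial fractional loss per minute as k. A pulse reports entry to within about 10% only if it is shorter than 0.2/k, so shorten yours if necessary. The evidence for these timings is thin and comes from S2R+ cells, and long loading can underestimate fast recycling. Check that your own control signal rises roughly linearly around the shortest pulse.

Fifth, image all fixed dishes in 30 mM ammonium chloride. Otherwise, FITC dimmed by acidic endosomes will pass for expelled dextran.

Finally, plot treated/control against pulse length. If the ratio starts low and climbs toward 1, and the drug slows efflux, report that both entry and exit depend on actin. If the ratio is near 1 even in the early linear range, you can say that entry is insensitive to this dose.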